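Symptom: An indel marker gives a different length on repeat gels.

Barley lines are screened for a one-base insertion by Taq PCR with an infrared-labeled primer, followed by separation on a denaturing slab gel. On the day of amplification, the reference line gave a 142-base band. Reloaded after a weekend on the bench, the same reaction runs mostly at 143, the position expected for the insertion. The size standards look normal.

Likely cause: Taq stayed active and put a second untemplated base onto strands that were already A-tailed. Reheating in loading buffer cannot take it off.

Remedy: Score the original gel or repeat the PCR. In future, mix reactions with three volumes of formamide when they leave the cycler, or transfer them directly to −20°C. Refrigeration still permits the addition. Do not lengthen the final extension or add polymerase, as either can strengthen the upper band.

Confirmation: Not every assay does this. Store treated and untreated halves together, and check that only the untreated half lengthens.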